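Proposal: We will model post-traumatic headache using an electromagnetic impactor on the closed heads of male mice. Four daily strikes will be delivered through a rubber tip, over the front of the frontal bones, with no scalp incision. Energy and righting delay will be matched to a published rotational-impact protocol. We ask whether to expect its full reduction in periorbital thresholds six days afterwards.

Review: Surgical pain often confounds facial testing, but you make no incision.

I am less comfortable with a forecast based on how hard you strike, irrespective of where. Blows that look equally severe overall may engage a given set of nerves very unequally. Your frontal strikes could thus pass the righting criterion and give far less allodynia than promised, making a workable instrument look useless.

In the mouse rotational model, bregma hits sensitize the periorbital skin, while hits roughly 5 mm ahead leave it close to sham, with comparable righting. Nearby sutures and vessels, or head motion, might explain this thinly documented difference. For your impactor it remains a suspicion.

Please withhold the predicted effect size until you have piloted sham, frontal and bregma groups at one impact setting. Align heads by external landmarks, verify contact with ink, and estimate the between-site difference directly. Base the forecast on the site you then choose.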